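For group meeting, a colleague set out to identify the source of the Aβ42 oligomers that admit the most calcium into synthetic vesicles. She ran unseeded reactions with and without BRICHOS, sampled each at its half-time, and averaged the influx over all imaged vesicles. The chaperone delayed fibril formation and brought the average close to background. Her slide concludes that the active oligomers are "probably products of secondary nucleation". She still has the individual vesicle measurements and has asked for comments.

The conclusion should come off the slide, even with "probably" attached. BRICHOS can neutralise strongly permeabilising oligomers after they form. A primary product can therefore be the most sensitive species in the tube while the real secondary product is only partly reduced. Her experiment shows suppressed activity of unresolved origin.

Averaging also conceals which population was lost. She should return to the individual vesicles, plot ions per event, and count strong and weak populations separately. The histogram shapes should survive dilution until only 10–20% of vesicles respond.

The assignment then needs three kinds of evidence. If the strong population is mainly primary, it should build up well before fibril mass does. It should be scarce when about 2% seeds largely remove the lag. It should also persist with a chemically unrelated secondary-nucleation inhibitor, again sampled at that reaction's half-time. A secondary product should do the opposite in each case.

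She should also treat preformed aggregates with BRICHOS and recount both populations. Selective loss of strong events there would help explain her low average without any change in their production.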